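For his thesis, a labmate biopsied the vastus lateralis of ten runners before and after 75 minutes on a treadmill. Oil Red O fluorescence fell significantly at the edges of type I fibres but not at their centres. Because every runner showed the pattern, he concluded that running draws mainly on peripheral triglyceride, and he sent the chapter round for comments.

Comparing Oil Red O signal between zones is routine, but the dye favours the periphery and can leave central depletion undetected. Ten runners can all share that error.

He should stain spare sections with BODIPY 493/503, compute 100 × stained area / region area in both zones, and test the region-by-time interaction. Evidence for BODIPY's accuracy is modest, so electron microscopy would be a useful independent check. Without either, the chapter should report reduced edge staining, admit that central loss may have been missed, and drop the claim of preferential use.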